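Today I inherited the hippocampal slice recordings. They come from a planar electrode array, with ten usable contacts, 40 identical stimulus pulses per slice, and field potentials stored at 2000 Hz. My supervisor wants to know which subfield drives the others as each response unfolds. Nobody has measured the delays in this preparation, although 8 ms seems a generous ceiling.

I need sixteen lags to cover that ceiling. My instinct is to feed every sweep into one General Linear Kalman Filter, but with so many lags and adaptation constants of 0.02, it could overfit and hide the driver. Small residuals wouldn't warn me. Downsampling might rescue it, but could erase fast interactions I don't yet know about.

So I'll keep those settings, fit sweep by sweep, calculate squared partial directed coherence for each, and average before ranking outflows. I'll expect peaks to run late, and check whether neighboring settings preserve the ranking.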